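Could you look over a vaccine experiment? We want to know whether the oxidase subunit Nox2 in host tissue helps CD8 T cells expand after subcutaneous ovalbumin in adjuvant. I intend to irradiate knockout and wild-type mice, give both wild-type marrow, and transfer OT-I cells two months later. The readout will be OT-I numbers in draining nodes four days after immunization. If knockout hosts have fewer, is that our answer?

Not by itself, because node numbers include recruitment as well as division. In virally infected mice, irradiated iNOS-deficient hosts with wild-type marrow fail to trap lymphocytes in draining nodes and have far fewer specific CD8 cells on day 4. Intact iNOS knockouts have about twice the wild-type number. Whether this extends to your gene or to a vaccine isn't established, so build in the checks.

Leave some mice of each chimera type unimmunized, irradiating all hosts together and using the same marrow. Collect a fixed set of nodes and record total cells along with OT-I cells. For each host genotype, divide the immunized total by the unimmunized total to measure swelling. Run unirradiated knockouts and wild types too, and see whether their OT-I difference points the same way.

You may wonder why trapping fails in the iNOS hosts. Impaired nitric oxide-dependent vasodilation is one possibility, but the cause is unsettled, and your decision doesn't depend on it. Read your counts as expansion if swelling is comparable and the intact mice agree. Otherwise, report the host contribution as unresolved.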